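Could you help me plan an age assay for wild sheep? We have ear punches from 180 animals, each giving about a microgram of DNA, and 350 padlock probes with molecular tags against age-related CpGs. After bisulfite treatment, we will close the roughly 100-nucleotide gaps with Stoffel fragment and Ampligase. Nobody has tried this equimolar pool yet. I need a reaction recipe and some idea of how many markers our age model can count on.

Count on roughly half of them, and fit the model only once you know which work.

The key choice is nucleotide concentration. Enzyme kinetics would suggest micromolar amounts, yet even 500 nM can nearly eliminate inserts, since faster synthesis need not favor correct circles over faulty ones. Begin within 5–50 nM.

1. Denature 100 ng of converted DNA with each probe at 25 pM. Anneal at 54 °C and then 50 °C, for an hour each.
2. Add preheated mix to give 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
3. Hold at 50 °C for 16 hours. Shorter or hotter fills tend to capture less.
4. Experience varies between labs and may not transfer to sheep, so first sequence a pilot crossing 5, 50 and 500 nM with 50 and 53 °C.
5. Shortlist conditions rich in insert-containing reads, and adopt whichever brings the most markers to 20 reads.
6. Collapse reads by tag and verify methylation with an independent assay.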